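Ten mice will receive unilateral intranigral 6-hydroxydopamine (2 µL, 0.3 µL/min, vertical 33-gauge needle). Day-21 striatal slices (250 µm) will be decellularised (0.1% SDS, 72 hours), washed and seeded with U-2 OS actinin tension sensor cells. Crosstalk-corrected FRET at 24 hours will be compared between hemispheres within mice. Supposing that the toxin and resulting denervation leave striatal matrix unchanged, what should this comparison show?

The injection is into the substantia nigra, whereas the matrix being tested comes from the striatum. A needle and 2 µL of fluid can leave a glial scar with altered matrix, which would matter if it lay within our slices. However, the mouse nigra is roughly 3 mm behind the main body of the striatum, and a vertical track stays at that caudal level. Scarring around a 33-gauge needle extends roughly a few hundred micrometres, and slow infusion over about seven minutes keeps pressure injury local. Mechanical damage should therefore not reach the sampled tissue.

If toxin and denervation also leave the matrix unchanged, the sensor cells will meet equivalent substrates on both sides, each having had the same SDS treatment. Corrected FRET at 24 hours should show no systematic difference between hemispheres. We will average readings within each hemisphere and report the ten lesioned-minus-intact differences with their mean and confidence interval. These should scatter around zero, indicating comparable actinin tension on the two matrices.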